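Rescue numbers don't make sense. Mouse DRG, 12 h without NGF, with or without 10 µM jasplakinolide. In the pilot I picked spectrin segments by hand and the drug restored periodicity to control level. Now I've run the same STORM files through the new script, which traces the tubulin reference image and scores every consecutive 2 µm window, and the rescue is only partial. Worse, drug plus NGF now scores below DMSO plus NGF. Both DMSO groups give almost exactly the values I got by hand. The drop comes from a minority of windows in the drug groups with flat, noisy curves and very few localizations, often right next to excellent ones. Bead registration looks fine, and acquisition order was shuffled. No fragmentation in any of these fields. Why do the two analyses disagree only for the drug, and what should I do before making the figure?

Most likely, the drug itself is making gaps. In DRG axons, 10 µM jasplakinolide preserves order in most regions but can leave some stretches without spectrin, which would also explain the drop with NGF present. Picking by spectrin, you would naturally skip the gaps and overstate protection, whereas the script includes them and scores absence as disorder. Twelve hours without NGF disorders spectrin but leaves it in place, so selection matters little in either DMSO group.

I'd check the following, in order.

1. Overlay about 20 bad windows and their good neighbors on the tubulin, widefield spectrin and STORM images, blind to treatment. A focused, continuous shaft that also lacks widefield spectrin supports a real gap. If widefield spectrin is present, suspect focus or rejected localizations, and inspect the raw frames and filters.

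2. Check that the trace stays on the axon. Drug-induced swellings or bends could pull it off center despite good bead registration. If so, fix the tracing or mask width and rerun all groups.

3. Thin good windows randomly to the localization counts of the bad ones. If their scores collapse too, you can call those regions spectrin-poor, but you can't call them disordered.

4. Run the script on your hand-picked segments. Recovering the pilot values confirms that selection explains the disagreement.

Don't simply discard the sparse windows, since that would recreate the pilot's bias and hide a possible drug effect. For the figure, show coverage and periodicity side by side for all four groups. Measure coverage in widefield as spectrin-positive centerline length divided by total tubulin centerline length. Set one threshold from background staining, and check that varying it leaves the group ranking unchanged. Give periodicity both for all windows and for those with adequate signal, using one count threshold from the thinning test. Do the statistics on independent cultures, and show a long stretch containing both rings and a gap.

If the gaps hold up, report preserved periodicity where spectrin remains, with local spectrin loss that also occurs in NGF. The mechanism is unknown, and a lower dose may or may not avoid it. For the next prep, try 0.1, 1 and 10 µM with and without NGF to look for rescue without gaps, and use a second spectrin epitope to check for masking. Avoid relying on phalloidin, because jasplakinolide competes for its binding site.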